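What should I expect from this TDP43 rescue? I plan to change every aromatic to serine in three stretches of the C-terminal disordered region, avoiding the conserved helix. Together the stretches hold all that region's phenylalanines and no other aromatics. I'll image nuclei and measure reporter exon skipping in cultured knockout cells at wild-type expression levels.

Best answer. Replacing a whole class of residues raises the question of collateral damage, since a second activity can vanish with the first and inflate its apparent importance. Similarly, alanines meant to remove phosphorylation sites can weaken nearby partner binding, probably by removing contacts beside the binding motif.

For that to spoil your experiment, the edit must hit residues that splicing needs in their own right. In TDP43, sweeping substitutions do so by removing two flanking tryptophans, which support skipping even though droplets survive their loss. Sparing the helix cannot make up for them.

Your stretches contain neither tryptophan. Changing every aromatic within them amounts to changing only the phenylalanines to serine, which blocks condensation and leaves skipping largely intact. Build it as planned, and expect diffuse nuclear protein with a reporter signal close to wild type.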